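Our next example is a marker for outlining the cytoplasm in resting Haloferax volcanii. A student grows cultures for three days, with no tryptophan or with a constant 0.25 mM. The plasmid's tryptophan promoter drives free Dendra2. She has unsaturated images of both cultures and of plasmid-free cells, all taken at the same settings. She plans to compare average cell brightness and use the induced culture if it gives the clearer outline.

Foci can misrepresent expression when a stable fusion assembles with itself. Stationary leakage then makes several faint spots that clear after about 12 hours of regrowth, while continuous induction makes single, persistent, probable aggregates about ten times brighter, in a similar share of cells. But this student has free Dendra2, which has no polymerizing partner and stays diffuse. Her plan is sound. She should subtract background from each cell's mean pixel value, compare both cultures with the plasmid-free cells, and use the induced one if its outlines are clearer.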